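When does a cell's badge stop proving its identity? Immunologists use the protein CD4 to pick out helper T cells, trusting from mouse work that B cells lack it. In rat spleen, a large B-cell population wears it too, swelling the tally.

Geneticists meet this with a mouse line built to delete genes in brown fat. It also acts in a few cells of the brain's choroid plexus, which ordinary organ surveys skip. Both reputations rest on incomplete searches.

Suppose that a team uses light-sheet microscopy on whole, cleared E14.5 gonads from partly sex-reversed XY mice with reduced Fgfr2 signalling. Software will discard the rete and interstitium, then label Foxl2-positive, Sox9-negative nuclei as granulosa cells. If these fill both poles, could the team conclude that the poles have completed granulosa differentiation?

The software inherits a definition from normal tissue and will accept any newcomer that fits. With Foxl2 as the badge, the team could mistake other cells for granulosa cells and overstate the conversion. That is only a suspicion here, but in XY Znrf3 mutants, expanded supporting-like cells do express Foxl2 and appear to extend from the rete into the poles.

The team should add a Pax8 channel, threshold it against negative controls because the Foxl2-rich supporting-like cells express it weakly, and map double-positive nuclei separately. Since no known marker distinguishes the types cleanly, the count stays provisional until single-cell RNA sequencing against matched XX and XY gonads establishes identity and degree of differentiation.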